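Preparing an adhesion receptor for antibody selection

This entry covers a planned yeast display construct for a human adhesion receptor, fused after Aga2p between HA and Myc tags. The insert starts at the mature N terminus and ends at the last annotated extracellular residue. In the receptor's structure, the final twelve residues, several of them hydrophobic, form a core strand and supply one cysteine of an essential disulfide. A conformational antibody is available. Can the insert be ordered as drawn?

1. Check what the ends contribute. Extra segments can be costly: in human CD19 after Aga2p, the native signal peptide and hydrophobic membrane-proximal stretch substantially reduce both tags and leave conformational binding barely detectable. Hydrophobic residues outside a fold are therefore candidates for removal.

2. Keep this receptor's final twelve residues. They form a core strand and complete an essential disulfide, so deleting them would damage the domain you want to display.

3. Keep the planned start. Beginning at the mature N terminus already excludes the signal peptide, which leaves no suspect segment to compare.

4. Plan the routine expression check. Induce overnight at 20 °C in SG-CAA, then stain for 30 minutes at 4 °C with 10 nM anti-HA and the other reagents at 67 nM. Three independent inductions will show whether the tag and antibody signals are reproducible.

5. Include heated and cooled cells, because loss of binding confirms that the antibody reports folding.

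6. Order the full annotated ectodomain as drawn, since its membrane-proximal end is part of the fold.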